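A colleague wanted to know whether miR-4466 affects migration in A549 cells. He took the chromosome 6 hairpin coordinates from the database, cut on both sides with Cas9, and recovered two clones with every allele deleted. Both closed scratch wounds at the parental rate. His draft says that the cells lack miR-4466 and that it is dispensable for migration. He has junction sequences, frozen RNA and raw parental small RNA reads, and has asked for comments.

The draft needs a measurement of mature miR-4466 before it can say that the cells lack it. This 18-nucleotide RNA also matches the 5′ external transcribed spacer of ribosomal DNA (rDNA), most of which is missing from older assemblies. His edit left hundreds of those repeats intact. I recommend the following work.

1. Assay the mature RNA in both clones and the parent, using a synthetic RNA pool without the target as the blank. This matters most, and the frozen RNA will do.
2. Search a telomere-to-telomere assembly with the mature sequence. A hairpin query carries chromosome 6 flanks and can miss other sites.
3. Realign the raw reads with multimappers kept and rDNA filters off. Quantify against one complete rDNA unit of about 45 kilobases, the annotated locus and housekeeping controls. Remember that the single unit collects signal from all its copies.
4. Compare candidates in strand-specific nascent data, using PRO-cap for starts and PRO-seq for nascent 3′ ends. Look for matching boundaries and reads that extend beyond the shared sequence.
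5. Within the spacer, where ribosomal precursor swamps run-on signal, use NET-seq prepared with α-amanitin and rRNA depletion. Seek reproducible peaks about 50 nucleotides wide with predicted hairpins, and confirm their boundaries in another cell type.
6. Estimate survival as mature output from other sources divided by total mature output, which the clone-to-parent ratio approximates. Copy counts cannot give this, because many repeats are silent.

Dicer or Microprocessor depletion would be no shortcut, since rDNA-matching RNAs can persist without them.

He should not assume that the knockout failed, either. Transcribed repeats need not yield mature RNA. Evidence is mixed for the similar case of miR-1275, and the question is open for miR-4466. If the RNA is gone from his clones, the scratch assay tests its loss. If it remains, he can conclude only that the chromosome 6 hairpin is dispensable in this assay.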